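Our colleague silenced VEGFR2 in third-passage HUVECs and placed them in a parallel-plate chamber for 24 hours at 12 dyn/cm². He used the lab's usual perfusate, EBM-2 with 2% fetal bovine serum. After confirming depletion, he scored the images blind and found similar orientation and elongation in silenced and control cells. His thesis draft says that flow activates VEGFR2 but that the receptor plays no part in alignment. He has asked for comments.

The scoring is careful, but the claim reaches beyond the one medium tested. Activation without a requirement is the expected behavior in low-serum EBM-2. With M199 as the base, silencing VEGFR2 compromises both orientation and elongation, and growth supplements do not account for the difference.

Before keeping that sentence, he should run EBM-2 and M199 side by side with the same donors, 2% serum and 15 dyn/cm², changing the medium four hours beforehand. Tie-2 silencing belongs in both arms because it should disrupt the response in each. He should fit ellipses to over 500 VE-cadherin outlines from at least five fields per channel, then analyze channel-level axis ratios and parallel and perpendicular fractions. The deciding test is the interaction between medium and silencing, since significance in only one arm does not show that the arms differ.

This medium dependence has little independent confirmation, so he should let his own comparison decide. Meanwhile, the draft should say that he detected no VEGFR2 requirement in EBM-2 with 2% serum.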